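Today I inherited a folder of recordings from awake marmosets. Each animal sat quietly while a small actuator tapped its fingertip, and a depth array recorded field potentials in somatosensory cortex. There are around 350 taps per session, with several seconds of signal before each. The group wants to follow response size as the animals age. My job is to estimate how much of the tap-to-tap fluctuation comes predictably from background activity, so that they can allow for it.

A quick answer would probably label some predictable fluctuation as noise. I would get that answer by plugging in the familiar synchronization index, 1–5 Hz power over 1–50 Hz power. It was devised for anesthetized brains, and these animals are awake, when state changes can extend to 20 Hz or so. For mouse barrel cortex, the loss can be about a third of the explainable part. I have no such figure for marmosets, so I need to fit the band and measure the benefit myself.

What does that require? I'll treat sessions separately and put 30% of the taps out of reach. My target will be the first 25 ms of the layer 4 response with its onset voltage removed, compressed to two principal components.

One input is level, meaning average voltage from −10 to 0 ms minus that from −1000 to −200 ms. I must check how these files were filtered, since backward leakage of the response would flatter me.

The other input is power(a–b Hz)/power(1–50 Hz) from the last two seconds. I'll let a be 1, 2 or 4 Hz and step b from 5 to 45 Hz. A smaller grid is tempting, but even my fallback, borrowed from mice, would be 1–27 Hz. A search ending at 10 would never get near it.

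For each pair of edges, I'll classify the weights into quintiles with a support vector machine and use quintile means as predictions. Five-fold cross-validation inside the training set picks the pair.

Only then do I open the test taps and calculate 1 − (summed squared error/summed squared deviation from the mean response), once for my band and once for 1–5 Hz. I'll believe a gain beyond two bootstrap standard errors, as long as shuffling the trials abolishes prediction.

The rest of the array can wait, and a fancier model could not retrieve what a poor ratio had dropped. The group will get each score with its band attached.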